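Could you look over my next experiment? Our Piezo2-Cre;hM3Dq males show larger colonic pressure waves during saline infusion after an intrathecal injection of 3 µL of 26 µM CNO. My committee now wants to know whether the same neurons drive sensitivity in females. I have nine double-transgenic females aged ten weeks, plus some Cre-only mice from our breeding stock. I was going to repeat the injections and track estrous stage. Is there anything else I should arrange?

Use your Cre-only mice and deliver hM3Dq by virus from the colon wall, so that only neurons supplying the colon carry it. Please do not give CNO to the nine double transgenics. In such females, your intrathecal dose can bring on labored breathing within half an hour. Intraperitoneal dosing is no refuge, because ordinary male doses are lethal and breathing suffers at anything over about 0.01 mg/kg, whatever the estrous stage. Lung afferents are the likely culprit, although that is unproven. Adding virus to those nine would leave them just as vulnerable.

Begin by genotyping to confirm that your chosen animals have Piezo2-Cre and no hM3Dq allele. Prepare males alongside the females, because you need a positive control for this new preparation.

For surgery, mix about 5 µL of retrograde hSyn-DIO-hM3Dq-mCherry AAV with 20 µL of saline. Place four injections in the muscle layer over a 1 cm stretch roughly 3 cm from the anus, staying clear of the lumen and blood vessels. Let trial labeling guide the amount, and give expression two months.

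On the test day, take a baseline, inject 2 mg/kg CNO intraperitoneally, and measure again within one to two hours. That timing is borrowed from transgenic males, so run a short time course. Females should breathe normally with this preparation, but experience is limited to one laboratory, so stay with the first few.

Then collect the ganglia. You want mCherry at T13–L2 and L6, with L4 negative, and I would inspect the vagal and upper thoracic ganglia too.

Finally, analyze each sex separately and test the sex-by-treatment interaction. Warn your committee that males may sensitize while females do not. With labeling verified, that could be real biology, although it cannot rule out a small effect. Do not answer it with more CNO. To ask what the channel itself does in females, consider deleting Piezo2 with Nav1.8-Cre.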